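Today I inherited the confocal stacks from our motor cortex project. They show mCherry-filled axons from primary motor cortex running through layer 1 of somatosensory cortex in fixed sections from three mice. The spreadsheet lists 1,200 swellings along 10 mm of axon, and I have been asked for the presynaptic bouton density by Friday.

I have 120 varicosities per millimetre. In such tissue, perhaps a third lack synapses, and size won't cleanly separate them. Discounting those still ignores synapses between swellings.

I need 120 × p/s, where p is the synaptic share of swellings and s is the share of presynaptic sites seen optically. Other preparations can give much higher p, and nobody knows whether pathway or method explains that. On Friday I'll present the raw figure with a sensitivity range, listing my assumed p and s, and propose checking both by electron microscopy on our axons.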